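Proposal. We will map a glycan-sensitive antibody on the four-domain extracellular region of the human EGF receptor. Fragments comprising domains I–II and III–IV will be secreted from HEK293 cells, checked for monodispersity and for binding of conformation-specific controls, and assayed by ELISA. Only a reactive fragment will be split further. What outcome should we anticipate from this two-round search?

Review. Gross misfolding would be the standard objection, but your quality checks address it. I am more troubled that the second round depends on a negative in the first being final. Whether a site is recognised can depend on where its construct begins and ends, perhaps because access or glycan processing changes. Your controls speak only for their own epitopes. You may get a clean answer, but you could also get two blank fragments and abandon a domain that would have bound.

On coronavirus spike, an antibody can bind the N-terminal domain strongly despite failing on the S1 subunit containing it, even with a shared expression host. That is thin grounds for a prediction about this receptor, but enough to justify checking.

Express domains I, II, III and IV regardless, and assay them alongside both pairs and the complete ectodomain. A domain that binds when its parent doesn't would settle the question. Then budget for knocking out each N-linked site in any reactive domain, whether its glycan is complex or oligomannose. Claim a location only once the candidate knockouts also reduce binding to the complete ectodomain.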